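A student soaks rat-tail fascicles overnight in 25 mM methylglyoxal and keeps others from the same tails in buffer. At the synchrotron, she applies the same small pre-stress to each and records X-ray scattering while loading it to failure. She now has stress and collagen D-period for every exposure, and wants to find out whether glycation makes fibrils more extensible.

**1. What produces her readings?**

Collagen's axial repeat sets the peak positions. Both loading and glycation can change it.

**2. What should she check before calculating strain?**

She should compare starting periods, D₀. Methylglyoxal can remove 1–2 nm, approaching a native fibril's entire extension to yield. That raises (D − D₀)/D₀ even when final periods match.

**3. What if D₀ differs appreciably?**

She should compare absolute D at consistently defined yield, and stiffness as the steepest slope of smoothed fibril stress against D, in MPa/nm. Percentage strain becomes supporting information.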